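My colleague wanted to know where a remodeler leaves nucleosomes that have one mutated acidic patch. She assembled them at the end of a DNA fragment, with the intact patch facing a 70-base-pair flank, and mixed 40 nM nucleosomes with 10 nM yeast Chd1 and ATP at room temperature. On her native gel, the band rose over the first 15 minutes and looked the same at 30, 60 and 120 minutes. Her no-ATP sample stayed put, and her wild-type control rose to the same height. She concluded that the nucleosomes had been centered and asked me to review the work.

Her reading is sound, and the two-hour course is adequate.

A raised band can mislead when an ISWI remodeler such as ACF acts on this substrate. ISWI drives the octamer toward its intact patch, through the middle of the DNA and on toward the far end. With less enzyme than nucleosome, the second leg can take overnight to days, so the centered intermediate looks finished. That situation calls for sampling to about 90 hours beside a reaction with excess enzyme.

She used Chd1, however, which centers nucleosomes even when one patch is defective. There is no later descent of the band to wait for, so she can finish with the ordinary analysis.

1. She should subtract background and measure the centered, end-positioned and free DNA bands. Dividing each by the total for its lane corrects for uneven loading.
2. She should plot the centered fraction against time, confirming that the numbers level off from 30 to 120 minutes as the image suggests.
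3. She should quantify the no-ATP lane in the same way, since it shows whether any sliding or disassembly happened without the motor running.
4. She should show the wild-type lanes beside the mutant lanes as the reference for centered mobility.
5. She should repeat the same schedule with independently prepared reactions and report the variation between them.
6. If she needs a position in base pairs, she should map the product by histone-DNA cross-linking. The gel is enough for the broader claim of movement to a central position.

I would approve the statement that Chd1 centers these nucleosomes under her conditions. Several more days of incubation and an extra high-enzyme series would use up material without addressing any real doubt.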